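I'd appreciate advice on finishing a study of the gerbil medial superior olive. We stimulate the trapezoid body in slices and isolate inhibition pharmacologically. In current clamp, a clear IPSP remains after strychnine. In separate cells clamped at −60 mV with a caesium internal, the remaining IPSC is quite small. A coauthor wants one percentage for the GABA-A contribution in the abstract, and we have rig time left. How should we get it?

Record the evoked response across a full voltage range in each cell, both before and after strychnine. Steps of 10 mV between −105 and +15 mV will do, with gabazine added last to show that the residual is GABA-A mediated.

Neither existing dataset gives a conductance share. IPSPs add nonlinearly, while an IPSC at −60 mV depends on how near that component is to reversal. Even with the pipette supplying chloride, reversal can occur up to roughly 30 mV below the predicted value, with a 10–15 mV gap between GABA and glycine. Your small residual may come from a sizeable conductance.

Measure all traces over the same poststimulus interval, and remove junction and series resistance errors from the voltages. After spline fitting, take control minus strychnine as glycine. Evaluate the two components' slopes at −60 mV, then summarize the per-cell values of 100 × g_GABA/(g_GABA + g_gly) for your abstract.

Published findings on the gap conflict, so determine both reversals from your curves before attributing the small residual to it.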